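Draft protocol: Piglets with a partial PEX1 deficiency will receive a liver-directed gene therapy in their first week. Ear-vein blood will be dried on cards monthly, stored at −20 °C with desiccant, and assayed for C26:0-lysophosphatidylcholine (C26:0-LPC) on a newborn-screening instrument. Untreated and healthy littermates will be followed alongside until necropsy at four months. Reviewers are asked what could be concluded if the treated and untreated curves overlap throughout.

Comments: This design borrows a diagnostic marker to monitor the repair of a single organ. A compound can reveal a body-wide defect reliably and yet be insensitive to local correction, because its concentration reflects its particular routes of production and loss.

The cards sample one lysophospholipid in whole blood, including cells that the therapy doesn't target. Overlapping curves would establish no detectable change in that pool. Reading them as failed liver correction could badly understate the benefit.

In Pex1 mutant mice, C26:0-LPC can persist for months in plasma and even in corrected liver, while total hepatic C26:0, histology and gene expression return toward normal. The reason has not been identified, and whether pigs behave likewise is an open question. Amend the protocol so that it can tell:

1. Record the source and expected response of each analyte beforehand, allowing for no fall in C26:0-LPC.
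2. Collect plasma at each bleed for diet-derived phytanic and pristanic acids, which should fall if the liver recovers.
3. At necropsy, reserve liver for gene delivery, the peroxisomal membrane protein ABCD3, histology, total fatty acids and C27 bile acid intermediates.
4. If delivery is poor and these markers remain abnormal, suspect inadequate correction. If they recover, conclude that the liver responded although blood C26:0-LPC did not.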